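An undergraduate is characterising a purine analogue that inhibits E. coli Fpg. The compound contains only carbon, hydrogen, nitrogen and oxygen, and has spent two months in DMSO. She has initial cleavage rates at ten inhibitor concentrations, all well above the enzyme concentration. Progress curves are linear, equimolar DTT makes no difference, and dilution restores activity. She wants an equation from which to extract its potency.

Thiopurines stored in DMSO can form disulfides that progressively oxidise Fpg's zinc finger, invalidating an equilibrium treatment. This compound has no sulfur and cannot form one, so the ordinary derivation applies.

With rapid, reversible binding at one site and fixed substrate, the ratio of inhibited to uninhibited enzyme is [I]/IC50. The uninhibited fraction is therefore 1/(1 + [I]/IC50). Cleavage is proportional to that fraction, giving v = v0/(1 + [I]/IC50), where v0 is the solvent-only rate. She should fit her ten rates by nonlinear regression and report IC50 with the substrate concentration.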